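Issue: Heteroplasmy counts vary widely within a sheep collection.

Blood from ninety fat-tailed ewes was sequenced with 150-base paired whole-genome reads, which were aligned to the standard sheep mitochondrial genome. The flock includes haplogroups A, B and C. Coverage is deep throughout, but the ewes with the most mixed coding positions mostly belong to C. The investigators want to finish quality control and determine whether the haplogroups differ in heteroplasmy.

The usual response is to discard the highest counts and trust whatever passes strict filters. However, the standard sheep sequence belongs to haplogroup B, and distant lineages such as C can gain spurious mixed calls that survive deep coverage, high mapping quality and a 15% cutoff. Trimming then removes C ewes selectively, while keeping them can create a false difference. Each ewe needs a reference from her own haplogroup first.

Resolution:

1. Retain all ewes, and confirm their haplogroups on a tree of coding sequences from the initial mapping.
2. Obtain a complete mitochondrial genome near the base of each of A, B and C. It should have no gaps, nonsense variants or clustered reversions, and few private mutations.
3. Align every ewe three times, once per genome, changing nothing else. Remove duplicates and retain primary, properly paired alignments with mapping quality above 30. Set minimums of 20 for base quality, five for depth and 0.15 for minor allele fraction.
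4. Record mixed and missing coding positions, and use a rank test to compare references within each haplogroup. Reference bias is indicated when the groups each look cleanest on their own genome.
5. Keep each ewe's matched alignment for all later work, and test the haplogroup difference again.
6. Only then reject consensus sequences whose mixed or missing count exceeds the third quartile plus 1.5 times the interquartile range. Derive common limits where haplogroup distributions agree and separate ones where they differ. Show the heteroplasmy results from both before and after rejection.

Reading the outcome: If the excess in C goes away, it points to an artifact, although true levels could still differ. Extreme ewes may persist, and contamination or nuclear mitochondrial copies could explain their calls. Evidence for the size of this bias is limited. It may be weaker between close haplogroups or with nuclear chromosomes in the reference, and step 4 measures it for your flock.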